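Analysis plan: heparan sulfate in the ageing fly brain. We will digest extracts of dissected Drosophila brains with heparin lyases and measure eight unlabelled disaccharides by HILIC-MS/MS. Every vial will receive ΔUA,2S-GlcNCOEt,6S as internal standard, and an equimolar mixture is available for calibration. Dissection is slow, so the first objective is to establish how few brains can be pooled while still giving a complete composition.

Pool size will depend on each disaccharide's abundance and quantification limit. Planning around the fragile trisulfated species alone could mislead us, because the internal standard can contribute background to its closest relative, ΔUA,2S-GlcNAc,6S. That analyte may then need roughly tenfold more material than the others. Evidence for this figure is limited, so we will test our own lot.

1. Solvent and replicate blanks containing only internal standard will precede all calibrants, with every analyte's transitions extracted.
2. We will vary the spike. Background that follows it will be attributed to the standard.
3. The smallest spike giving precise areas will be used at the same final concentration throughout.
4. We will fit R, summed analyte fragment area divided by internal standard area, against amount, including several levels from 0.025 to 0.25 pmol.
5. Detection and quantification limits will be 3.3s/slope and 10s/slope, where s is the standard deviation of R in spiked blanks. Replicate low standards will confirm them.

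Signals indistinguishable from spiked blanks will be reported as not detected. If those blanks are clean, troubleshooting will move to sulfate loss, adducts, adsorption and suppression.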